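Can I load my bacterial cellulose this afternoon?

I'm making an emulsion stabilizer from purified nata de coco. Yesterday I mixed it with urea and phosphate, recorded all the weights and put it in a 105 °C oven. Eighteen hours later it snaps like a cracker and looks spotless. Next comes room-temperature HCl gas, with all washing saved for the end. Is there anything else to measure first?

Most people stop heating at dryness, but that leaves urea behind, and unwashed, undercured cellulose goes irreversibly black almost as soon as HCl gas reaches it. Put yours back at 105 °C with ventilation and keep weighing it. Wait until the steady loss and its slower tail have nearly ceased, near your starting dry solids minus the urea. Expect two or three days for urea and its unstable products to clear. That estimate comes from cotton, so try a crumb in the gas first, and heat the rest longer if it blackens.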